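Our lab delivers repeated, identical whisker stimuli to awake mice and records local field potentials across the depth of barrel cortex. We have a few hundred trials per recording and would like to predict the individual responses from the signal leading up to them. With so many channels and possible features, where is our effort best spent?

Use one channel near layer 4, and tune the band of its synchronization ratio for every recording. Extra channels are unlikely to pay, and current source density inputs can make predictions worse.

The ratio is power(a–b Hz)/power(1–50 Hz) during the two prestimulus seconds. Scan a few lower bounds from 1 Hz and upper bounds from 5 to 40 Hz or higher. Expect a winner somewhere around 1–27 Hz, explaining roughly half again as much variance as the traditional 1–5 Hz. That tradition arose under anesthesia and probably misses faster differences between waking states.

Pair each ratio with onset level, the last 10 ms average minus the average 1000–200 ms before stimulation, keeping filters causal. With a support vector machine, predict the quintile, and hence the quintile mean, of two principal component weights summarizing the onset-subtracted first 25 ms of response.

Choose the band by five-fold cross-validation on 70% of trials. On the rest, report variance explained with its band, verifying an advantage over 1–5 Hz of more than two resampling standard errors and no prediction from shuffled data.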